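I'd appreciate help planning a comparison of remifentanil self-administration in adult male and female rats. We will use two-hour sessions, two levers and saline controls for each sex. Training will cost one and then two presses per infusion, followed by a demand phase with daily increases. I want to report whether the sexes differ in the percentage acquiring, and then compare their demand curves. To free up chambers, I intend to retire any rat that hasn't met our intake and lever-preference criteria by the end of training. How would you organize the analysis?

A quick count at the end of training could present a difference in when the sexes discriminate as a difference in whether they do. Among adolescent rats taking intravenous nicotine in 23-hour sessions, some take considerable drug with no reliable lever preference, then discriminate when the requirement rises. Counting them narrows a strain gap. That pattern isn't established for remifentanil, adults or short sessions, but retiring every failure would prevent you from checking it.

1. Before starting, write down what counts as substantial intake and which escalation sessions you will score. Neither has a standard value. The saline limit in the next step is a starting point for the cutoff, to adjust for your preparation.

2. Score the latest three consecutive training sessions. An early acquirer needs an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline control mean for those sessions.

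3. Advance the early acquirers and every rat with substantial intake that fails only discrimination. This is the change that matters most, so reserve chambers for them. Failures taking saline-level amounts can leave as planned.

4. Count the additional rats as late acquirers if they reach 2:1 within your window, and include their demand data. Otherwise your curves would describe only early discriminators.

5. For each sex, calculate 100 × early acquirers / all rats assessed, and then 100 × (early + late acquirers) / all rats assessed. Take the difference between sexes each time. If it is unchanged, the rule doesn't affect this comparison.

Read the first count as who acquires early and the second as who qualifies with further testing. The second is not necessarily more accurate, because retesting only failures cannot lower it, and a gap that loses significance may not have closed.

Put both counts in the paper, next to training intake for every male and female.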